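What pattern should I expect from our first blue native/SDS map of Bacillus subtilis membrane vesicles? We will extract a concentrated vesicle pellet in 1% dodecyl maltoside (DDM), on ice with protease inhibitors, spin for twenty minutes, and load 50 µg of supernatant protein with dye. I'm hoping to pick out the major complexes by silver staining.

Proteolysis is the usual fear with Bacillus, but ice and inhibitors are reasonable cover for that. I would look harder at going straight from extraction to separation with a source so rich in nonprotein material. Once dissolved, such material escapes a clearing spin and can disturb the migration of everything around it.

Your extract will contain the vesicles' lipid, so you may see horizontal streaks where you hope for columns of spots, and overlook even major complexes. That can happen with Bacteroidetes outer membrane vesicles, although lipid's role is unproven and extending it to Bacillus is a guess.

Washing can resolve those extracts, so try it on part of yours. Before adding dye, dilute tenfold with cold native sample buffer containing 0.5% DDM, and reconcentrate to the original volume on a 100 kDa regenerated cellulose ultrafilter. Measure protein again and run 50 µg each of washed and untreated material. Adopt the wash if it turns streaks into aligned spots without producing new subcomplexes.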